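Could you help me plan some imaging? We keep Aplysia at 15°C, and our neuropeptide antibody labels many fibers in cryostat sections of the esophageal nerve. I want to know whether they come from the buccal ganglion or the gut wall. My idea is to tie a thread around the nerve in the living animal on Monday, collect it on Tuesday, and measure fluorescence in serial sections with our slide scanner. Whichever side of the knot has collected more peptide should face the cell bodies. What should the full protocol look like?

Collect on Thursday, and look for the side that loses staining. Fast axonal transport suggests an overnight pileup, but that pileup may never appear. The useful signal is fading, probably caused by degeneration of axons cut off from their cell bodies. Expect no change at one day and an unreliable picture at two, whichever instrument you use.

1. Anesthetize the animal and keep its body in cooled, aerated seawater. Expose the caudal-ventral buccal mass through a 1-1.5 cm incision in or just above the foot.
2. Tie one esophageal nerve with 6-0 silk, midway between the ganglion and the first branches, tightly enough to effectively sever it. Leave the other nerve untied.
3. Suture the wound and seal it with cyanoacrylate. Feeding should resume after a day.
4. **Wait 72 hours from tying.** Remove the ganglion with both nerves attached, and fix overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer.
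5. Section both nerves, recording positions. Stain them together and scan at identical settings.
6. Compare sections along each tied segment with matching levels of the untied nerve. A ratio across the knot cannot tell you whether one side gained or the other lost.

A faded ganglion segment means mostly peripheral cell bodies, while a faded gut segment would mean central ones. The connected segment may look entirely normal. Leftover fibers could be incompletely degenerated or have the opposite origin, and no change settles nothing.

Confirm by backfilling with biocytin toward the suspected source and staining for the peptide. Prepare several backfills, because small neurons fill poorly.

The evidence for this timing is limited and qualitative. Three days is the earliest interval known to work, so add a later group for your peptide if you can spare the animals.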